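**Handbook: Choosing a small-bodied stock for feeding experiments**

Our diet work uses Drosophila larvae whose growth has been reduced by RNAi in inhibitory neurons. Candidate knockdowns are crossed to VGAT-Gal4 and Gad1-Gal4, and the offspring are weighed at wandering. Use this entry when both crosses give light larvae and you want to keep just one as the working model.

Do not treat the crosses as interchangeable. The common lines label different larval populations, each only partly GABA-positive. Only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs), so equal weights can have different causes.

1. Stain reporter crosses for Ilp2 and GABA when growth first diverges, because patterns depend on line and stage.
2. Drive the RNAi with Ilp2-Gal4, even if insulin signalling looks normal, because IPCs appear able to affect size by other routes.
3. Add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown to protect IPCs. Weigh each sex against matched controls, with and without protection. Full rescue implicates IPCs, partial rescue suggests several sites, and none points elsewhere.
4. Confirm reporter loss in IPCs. Subtraction is unproven with this driver, and incomplete protection mimics a second site.
5. If Ilp2-Gal4 and Gad1-Gal4 each act partially, combine them. An effect approaching pan-neuronal knockdown supports additive contributions.
6. Label the stock by its driver, because calling it GABAergic requires an intersection validated by GABA staining.

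The functional evidence rests on one gene, so check each new knockdown.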